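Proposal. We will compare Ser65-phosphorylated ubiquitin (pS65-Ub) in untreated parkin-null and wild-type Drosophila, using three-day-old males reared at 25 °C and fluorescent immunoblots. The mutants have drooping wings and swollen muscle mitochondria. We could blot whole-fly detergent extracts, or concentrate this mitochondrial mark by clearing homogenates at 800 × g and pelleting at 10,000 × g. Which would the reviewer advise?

Review. The second route recovers a structure whose physical condition differs between your groups. Whenever damage affects what survives preparation, a difference in recovery becomes confused with a difference in content. Crab physiologists face this with a hormone-storing organ that turns fragile at the molt. Its small, hormone-rich regions are easily lost in dissection, so it can seem to have emptied itself.

Your vulnerable material is the swollen, disrupted mitochondria, which carry the mark. They probably sink with the debris or break into pieces too small to pellet. Although their fate is unsettled, crude fractions miss most of the mutant's accumulation, and you could conclude that losing parkin changes little.

Use whole-fly lysate, so that membranes dissolve before you discard anything. Bead-beat 5–20 flies in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors, and leave them on ice for ten minutes. Clear twice at 21,000 × g, load 30 µg of supernatant protein, and normalise to a total-protein stain.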